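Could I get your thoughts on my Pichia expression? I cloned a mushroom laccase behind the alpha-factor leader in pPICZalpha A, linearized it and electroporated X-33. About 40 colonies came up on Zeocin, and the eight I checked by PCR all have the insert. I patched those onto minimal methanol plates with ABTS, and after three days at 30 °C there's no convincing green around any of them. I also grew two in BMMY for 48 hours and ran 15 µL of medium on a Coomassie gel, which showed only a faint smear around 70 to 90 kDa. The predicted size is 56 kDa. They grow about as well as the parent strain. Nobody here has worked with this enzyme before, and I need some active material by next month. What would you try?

My best bet is too little copper, since laccase needs four atoms per molecule and minimal medium supplies very little. The smear could well be your enzyme, glycosylated.

- Repatch all 40 onto methanol plates with 0.2 mM ABTS and 0.3 mM copper sulfate, adding 100 µL methanol to the lids daily.
- Folding and acidification come next, so induce in BMMY at pH 6 and 20 °C, with the same copper and 0.5% methanol daily, for five to seven days.
- Assay supernatants daily with 0.5 mM ABTS in acetate, pH 4.5, at 420 nm, alongside X-33 medium and commercial laccase. Avoid azide, which inhibits it.

If Endo H collapses the smear to roughly 56 kDa, secretion is probably working. If activity remains absent, try the native leader, ordering primers now to protect your deadline.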